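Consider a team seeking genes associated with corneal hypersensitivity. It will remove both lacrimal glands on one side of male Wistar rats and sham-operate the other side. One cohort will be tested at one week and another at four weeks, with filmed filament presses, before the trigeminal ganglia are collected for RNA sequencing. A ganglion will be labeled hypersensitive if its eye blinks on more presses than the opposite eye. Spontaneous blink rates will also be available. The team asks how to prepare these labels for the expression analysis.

**1. What must be settled before any ganglion is labeled?**

The team must find out whether the label depends on which blinks are counted. One week after this surgery, the dry eye blinks less than the sham eye while the filament presses, but often blinks just after it is withdrawn. Sham eyes rarely blink then. Accepting any blink would put eyes with a reduced pressure response into the hypersensitive group, and the gene list would inherit that description. At four weeks, pressure and pooled scores both exceed sham. A single label would therefore merge two different patterns of behavior.

**2. How should the responses be collected and scored?**

Restrain each rat and press the central cornea ten times per eye with a 0.008 g von Frey filament, expecting sham eyes to blink during roughly half of the presses. Keep the hold and release window uniform. Pilot recordings that show the lids and filament tip are worth trying when choosing these timings.

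Mark every press separately for a pressure blink and a release blink. For each eye, divide the number of presses with a pressure blink, with a release blink, and with either by ten, and multiply each by 100. A press with both contributes once to the last, pooled score. Compare release blinks with blinks in equally long periods without stimulation, because dry eyes blink more unprompted. Then compare dry and sham eyes in each cohort, with and without release blinks.

**3. If the comparisons conflict, which one should supply the label?**

Neither is established as the true measure of sensitivity, and nobody knows what causes release blinks. Spontaneous blinking cannot decide the matter, nor could a capsaicin test, because both responses are raised at one week while pressure blinks are reduced.

Where the comparisons agree, the team should state its scoring rule and proceed. Where they conflict, it should report both, relate expression to each score, and withhold a hypersensitive label that rests on pooling alone.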